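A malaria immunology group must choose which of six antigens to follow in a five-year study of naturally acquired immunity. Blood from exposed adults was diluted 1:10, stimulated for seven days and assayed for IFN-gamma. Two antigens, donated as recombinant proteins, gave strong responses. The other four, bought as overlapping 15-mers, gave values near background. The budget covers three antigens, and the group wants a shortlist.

**1. The usual approach ranks by IFN-gamma, confounding antigen with format. Why does that matter?** Blood proteases probably destroy peptides before a week-long response develops, so good candidates can look unrecognized.

**2. What should precede the shortlist?** Retest all six as low-endotoxin recombinant proteins at 5 µg/mL, then rank background-subtracted responses. Reserve peptides for overnight assays or isolated mononuclear cells.

**3. How certain is this explanation?** Evidence is thin and inconsistent. Test a known antigen in both formats, overnight and at seven days. Peptide responses appearing only overnight suggest an artifact.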